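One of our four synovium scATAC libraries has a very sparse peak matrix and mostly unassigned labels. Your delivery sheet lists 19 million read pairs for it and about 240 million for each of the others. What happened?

That library received about 8% of the reads the others did, which is enough to explain both the sparse matrix and the unassigned labels. The count alone doesn't show why, but there are three main possibilities.

1. It was underrepresented in the sequencing pool, usually through a quantification or dilution error. This is likeliest, especially if it is low in every lane. Requantify by qPCR and sequence more.

2. Reads were lost at demultiplexing. Look for its indexes among the undetermined reads. Correcting the sample sheet would recover them without sequencing.

3. Only some FASTQ files were delivered or processed. Compare the sheet with the run's demultiplexing report, then rerun with all lanes.

Check the last two first, since they cost nothing. Before paying for more reads, look at the library trace and QC report. A nucleosomal pattern, low duplication and TSS enrichment similar to the others would justify another 220 million pairs or so from the existing library. Combine both runs in Cell Ranger ATAC, recount on the shared peaks and repeat the label transfer.

High duplication at this depth or poor TSS enrichment would instead point to a poor library, which needs a new nuclei prep. Meanwhile, leave this sample out of comparisons, because its low depth could look like biology.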